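Why would a soluble protein carrying a nickel-binding tag slip through a nickel column? With some positively charged fusions, the tag is possibly buried, and incubation with mild detergent improves capture. A molecule can be plentiful while few of its binding sites are exposed.

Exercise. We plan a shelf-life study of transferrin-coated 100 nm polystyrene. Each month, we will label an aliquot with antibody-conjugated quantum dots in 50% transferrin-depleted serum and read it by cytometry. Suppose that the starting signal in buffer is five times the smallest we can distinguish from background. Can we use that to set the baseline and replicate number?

Solution. The design assumes that sites stay equally exposed when their surroundings change, but any covering shrinks the signal. The epitope matches the tag, and the antibody the column. Serum proteins probably provide the cover, so sound particles would seem to have spoiled within a month.

Even depleted serum leaves only about 5–20% of the buffer signal, putting ours at or below detection. Before choosing replicates, make a twentieth of the buffer signal measurable. Start near 10¹² particles/mL, illuminating many per event, titrate the probe to saturation in each medium, and then fix the settings. Take the baseline and variance from serum, with depletion verified. Budget each month for a buffer sample, a serum-exposed sample washed before labelling to detect loss, and a prelabelled sample read in serum to detect optical interference.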